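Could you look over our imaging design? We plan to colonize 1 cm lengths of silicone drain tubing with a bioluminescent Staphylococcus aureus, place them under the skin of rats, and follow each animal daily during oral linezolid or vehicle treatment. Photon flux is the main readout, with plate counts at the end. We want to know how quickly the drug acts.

Halve the drains lengthwise before adding bacteria, and implant them with the opened channel facing down against the underlying tissue in both groups. Buried tubing carries no flow and becomes plugged with tissue and immune cells, which probably limits drug entry. Your camera will pick up light from sheltered bacteria just as plating will count them, so an active drug could appear slow or useless. Evidence on how much opening helps is thin, so compare whole and halved drains in a small pilot. Your results will describe biofilm exposed to tissue.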